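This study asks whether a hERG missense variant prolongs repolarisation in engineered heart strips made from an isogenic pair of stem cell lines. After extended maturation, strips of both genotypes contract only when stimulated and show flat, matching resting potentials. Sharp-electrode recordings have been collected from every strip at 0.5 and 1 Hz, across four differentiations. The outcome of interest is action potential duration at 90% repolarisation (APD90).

We will use APD90 during 1 Hz pacing as the single primary endpoint. An analyst blinded to genotype will average at least ten consecutive steady-state beats per impalement, then average impalements within each strip. A linear model with genotype and differentiation as factors will give the difference and its 95% confidence interval. The 0.5 Hz comparison will be secondary.

We considered whether an unpaced endpoint was also required. It is needed when preparations fire on their own, because stimulation can then mask a genotype effect, probably by triggering beats before late-diastolic voltages diverge. Our strips are quiescent and rest at matching, constant voltages. A stimulus therefore pre-empts nothing, and we will neither add a spontaneous endpoint nor divide the significance level.

Selective loss of long-APD tissue is a concern when some preparations cannot follow the imposed rate. Every strip here supplied data at both slow rates, so no adjustment is planned.

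Conclusions will be limited to matured tissue of this genetic background at the rates tested.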